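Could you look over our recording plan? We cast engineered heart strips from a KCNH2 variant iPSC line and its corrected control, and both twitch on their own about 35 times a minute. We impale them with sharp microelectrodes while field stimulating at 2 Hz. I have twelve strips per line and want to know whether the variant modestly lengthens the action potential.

Start each impalement with the stimulator off for 1–2 minutes. Stimulation equalises rate but can conceal a duration difference, probably by firing beats before the lines drift apart in late diastole. Analyse those unstimulated beats fully, measuring APD90, cycle length, take-off voltage just before the upstroke, and maximum upstroke velocity. Compare strips with similar cycle lengths.

Then stimulate at 1 Hz, and slower if they allow it. At 2 Hz, strips with long action potentials may stop following and leave your average. Prespecify unstimulated and stimulated APD90, correcting for two tests.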